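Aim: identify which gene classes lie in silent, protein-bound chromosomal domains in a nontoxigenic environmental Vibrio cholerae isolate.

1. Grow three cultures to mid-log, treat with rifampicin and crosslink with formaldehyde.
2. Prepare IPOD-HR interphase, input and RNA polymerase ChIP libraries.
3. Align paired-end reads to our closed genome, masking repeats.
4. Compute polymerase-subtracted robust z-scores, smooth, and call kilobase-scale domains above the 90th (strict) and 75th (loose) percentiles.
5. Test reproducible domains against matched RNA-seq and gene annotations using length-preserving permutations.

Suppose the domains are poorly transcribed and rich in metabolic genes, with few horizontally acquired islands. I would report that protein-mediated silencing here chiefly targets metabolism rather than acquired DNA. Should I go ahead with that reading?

My first concern is that active metabolic genes could look protein-bound simply because they carry polymerase. Rifampicin, the ChIP subtraction and the low RNA-seq signal together make that unlikely. An environmental isolate might also have few islands, but the permutations account for their share of the genome. Masking could hide parts of the superintegron, though most unique acquired sequence should remain visible.

What troubles me more is whether this assay would see silenced islands at all. IPOD-HR measures how readily crosslinked DNA collects at the phenol-chloroform interphase, which depends on the properties of the bound protein as well as its amount. In V. cholerae, H-NS is the main silencer of AT-rich acquired DNA. If its complexes partition poorly to the interphase, heavily coated islands could appear depleted relative to input. Any polymerase ChIP signal there would push their scores lower still.

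Both thresholds select only the upper tail, so neither would recover those regions. The bias would repeat across cultures, and permutations cannot test domains that were never called. Meanwhile, metabolic genes may be quiet merely because their substrates are absent. I could therefore get exactly this result in a cell that strongly silences acquired DNA.

I would hold off on that reading and make two additions. First, call sustained negative-score domains in the existing data and compare them with islands, AT content and expression, before and after polymerase subtraction. Second, check the silent islands by H-NS ChIP, since depletion alone cannot establish binding. I am unsure how large the recovery bias is in this isolate, but fairly confident that positive domains alone risk misidentifying what is chiefly silenced.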